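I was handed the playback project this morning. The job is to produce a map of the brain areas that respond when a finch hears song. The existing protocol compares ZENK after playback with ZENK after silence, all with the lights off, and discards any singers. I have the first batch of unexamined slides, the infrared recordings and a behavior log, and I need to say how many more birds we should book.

A quick map could call movement areas auditory. Song sets finches hopping even in the dark, and hopping itself induces ZENK around the song nuclei. So that log has to decide who counts. Before opening the slides, I'll have movements scored blind, set a cutoff from resting controls, and compare only awake, silent, still birds in both groups, keeping movers separate. To retain n, I'll book n/p, where p is the fraction passing. That probably means at least doubling the playback group, though evidence for that rate is slim and I'll check our recordings.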